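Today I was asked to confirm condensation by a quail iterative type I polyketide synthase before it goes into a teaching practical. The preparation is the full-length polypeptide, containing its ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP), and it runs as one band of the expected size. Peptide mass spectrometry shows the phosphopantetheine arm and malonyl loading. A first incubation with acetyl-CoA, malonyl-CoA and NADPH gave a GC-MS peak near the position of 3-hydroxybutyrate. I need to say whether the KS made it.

Signing off on that peak alone could credit the KS with a contaminant, so I need a standard and the ordinary controls.

Do I also need another carrier? Adding *E. coli* holo-ACP matters when an ACP has been cut out of its synthase, because the detached domain can load normally yet fail to support condensation. This protein is full length. Its ACP remains tethered and its KS is in its native surroundings, so that problem does not arise. I will assay the enzyme as supplied.

I will repeat the incubation for three hours at room temperature, alongside a no-enzyme blank, a cerulenin-treated sample and a KS cysteine-to-alanine mutant purified the same way. Heating at 65 °C for 20 minutes in 0.35 M KOH will free bound product. Then I will acidify, extract with ethyl acetate, dry and silylate.

If retention time and spectrum match authentic 3-hydroxybutyrate, and the controls suppress the signal, I will report that the KS performs condensation and release the preparation for the class.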